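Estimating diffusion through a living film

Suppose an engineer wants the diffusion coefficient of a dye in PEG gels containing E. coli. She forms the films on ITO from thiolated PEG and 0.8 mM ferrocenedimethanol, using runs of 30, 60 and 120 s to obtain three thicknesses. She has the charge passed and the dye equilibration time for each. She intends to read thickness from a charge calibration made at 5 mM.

A diffusion estimate scales as D ∝ L²/τ, where L is thickness and τ is equilibration time. Overstating L threefold therefore inflates D ninefold, and the borrowed calibration invites a large error. With E. coli present and mediator below about 2 mM, longer runs add charge but little gel. The bacteria probably reduce oxidized mediator nearly as fast as it arrives, so all three electrodes may be almost bare.

She should remake the films at 5 mM and +0.8 V, keeping the delay after loading fixed, and only then vary duration. One minute should give roughly 60 µm, with thickness following approximately the square root of time and seldom passing 100 µm. She should label about 0.1% of the PEG, measure each rinsed film by confocal microscopy, repeat the dye measurements, and fit τ against measured L².

The threshold is known for only one formulation and runs up to two minutes. Plotting measured thickness against charge separately at concentrations spanning 0.5–5 mM will locate her own.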